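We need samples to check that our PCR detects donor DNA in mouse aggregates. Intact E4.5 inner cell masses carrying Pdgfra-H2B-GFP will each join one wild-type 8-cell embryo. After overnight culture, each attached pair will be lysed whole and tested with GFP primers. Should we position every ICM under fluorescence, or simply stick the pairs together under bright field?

You might worry about the host giving a false positive, but it has no GFP gene to amplify. Your choice does resemble a case where position matters, since a two-faced graft is being enclosed from one side. An epithelium left pointing outward can remain uncovered, probably because another cannot spread over it. With late ICMs, outward primitive endoderm stays in place of trophectoderm and prevents development to term, which is why people wanting pups turn it towards the host.

Some of your pairs may well form that way. To affect your answer, though, the arrangement would have to change what enters the tube, and you are lysing everything. A donor cell supplies the same template whether it lies inside or outside.

Take the bright-field option. Stick the pairs together as they lie, rinse, culture overnight, and run the PCR with your normal controls.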